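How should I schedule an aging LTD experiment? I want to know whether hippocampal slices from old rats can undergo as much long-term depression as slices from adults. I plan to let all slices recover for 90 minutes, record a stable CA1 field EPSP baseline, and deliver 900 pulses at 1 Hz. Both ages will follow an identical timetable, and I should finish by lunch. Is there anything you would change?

Start each train 5–7 hours after dissection, balancing times across ages. This LTD can take hours after slicing to become fully expressible, even with stable baselines, and aged tissue takes longer. An identical timetable therefore won't protect you: around four hours, old slices may show half the adult depression or less, a gap that largely closes by six. The window rests on limited evidence, so first plot LTD against time since dissection for each age, and compare capacity where both curves have flattened. Which window best reflects the living brain remains unknown.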